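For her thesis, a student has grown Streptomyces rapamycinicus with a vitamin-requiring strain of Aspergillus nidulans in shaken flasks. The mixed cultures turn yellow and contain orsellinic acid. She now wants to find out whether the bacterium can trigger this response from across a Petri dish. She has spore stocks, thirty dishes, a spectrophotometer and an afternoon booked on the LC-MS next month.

1. What is the usual setup, and why can it mislead?

Both organisms are normally spotted on uniform nutrient agar. Yet even 55 mM glucose with 10 mM nitrate produces such dense mycelium that induction is barely visible. A likely explanation is that each cell gets too little of the inducer, polaramycin B. She could wrongly decide that contact is essential.

2. What should she do instead?

She should keep the fungus sparse by adding no carbon or nitrogen to the bulk agar. Its salts, per litre, are 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. All food goes into two 15 mm wells on opposite sides, with the separation varied between dishes because the optimum is unknown.

The fungal well receives Aspergillus minimal agar with 1% glucose, 10 mM nitrate and the vitamin, followed by 1 µL of spores at 5 × 10⁶/mL. The bacterial well receives M79 agar (10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, pH 7.2), followed by 1 µL at 5 × 10⁸/mL.

Over roughly seven days at 30°C, she looks for yellowing confined to the thin hyphae facing the bacterium, before contact. Weak colour calls for less fungal biomass. She checks for starvation pigment with a fungus-only dish and leaves the bulk agar unenriched.

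3. How does she confirm the result, and what can she claim?

To exclude unseen contact, she encloses the bacterium in dialysis tubing, or substitutes 10 µL of sterile-filtered seven-day supernatant on a small plate. Either should give fainter colour. She also extracts a grid of 1 cm squares spanning both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Absorbance at 400 nm should rank the squares roughly as LC-MS measurements of orsellinic and lecanoric acid do.

Success shows induction without contact on plates, but not in soil. It also leaves density and direct nutrient effects unseparated.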